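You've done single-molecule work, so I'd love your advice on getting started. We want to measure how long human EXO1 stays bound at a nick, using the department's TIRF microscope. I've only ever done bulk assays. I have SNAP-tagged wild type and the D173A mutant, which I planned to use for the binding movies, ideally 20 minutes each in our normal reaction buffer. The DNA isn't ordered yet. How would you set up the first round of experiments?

I haven't done bench work myself, but I'd start with short D173A movies and a bleaching control. In ordinary buffer, dyes often bleach within seconds to a minute, which looks just like dissociation. Add 2 mM Trolox and an oxygen scavenger (2.5 mM protocatechuic acid with 50 nM nuclease-free protocatechuate dioxygenase), and confirm in bulk that labelled wild type remains active.

Order a roughly 60 bp biotinylated duplex with a central, 5′-phosphorylated nick and Cy3 on the continuous strand, away from the nick. Include an unnicked control, since EXO1 also binds ends. Label the proteins with a far-red SNAP dye and remove the excess.

Immobilize 10 to 50 pM DNA on PEG/biotin-PEG coverslips through neutravidin, add 0.1 to 2 nM protein, and count only colocalized events. Check sticking in a channel without DNA. Begin with two minutes at 100 ms per frame. For long events, take a frame every 1 to 5 seconds for 20 minutes, shuttering between frames. Comparing intervals at fixed exposure separates bleaching from dissociation.

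With magnesium, wild type will resect, so its dwell time includes digestion, while D173A may bind differently. Compare both in calcium, which supports binding without appreciable cleavage, before moving to wild type in magnesium. If you also want long D173A movies in magnesium, first check on a denaturing gel that the nicked strand survives 20 minutes with it. Active-site mutants may still cut slowly, though this varies with the enzyme and assay.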